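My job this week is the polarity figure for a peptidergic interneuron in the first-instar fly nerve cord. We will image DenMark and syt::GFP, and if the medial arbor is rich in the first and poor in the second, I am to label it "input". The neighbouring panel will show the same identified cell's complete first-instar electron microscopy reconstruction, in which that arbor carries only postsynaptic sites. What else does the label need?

I would hesitate if dim syt::GFP were my whole case against output. CCAP midline arbors look like that and still make clear-vesicle synapses onto other cells. With fluorescence alone, I would add nsyb::GFP and peptide staining, then pursue candidates by electron microscopy.

Here, though, the synapses are already mapped across the whole arbor, in the same cell at the same stage, and all are postsynaptic. Another reporter cross would add nothing to that evidence. I'll label the arbor "input" and point to the reconstruction in the legend.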